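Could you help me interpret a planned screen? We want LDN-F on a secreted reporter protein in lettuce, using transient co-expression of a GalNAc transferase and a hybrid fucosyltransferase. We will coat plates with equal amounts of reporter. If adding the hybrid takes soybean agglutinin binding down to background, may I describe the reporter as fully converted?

Check the glycan masses before claiming that, because masked and missing GalNAc both silence the lectin. On kappa-5 in Nicotiana benthamiana, one hybrid gives limited LDN-F and substantial fucosylated terminal GlcNAc. In lettuce, that is a risk to test.

Run negative-ion MALDI-TOF on released, anthranilic acid-labelled reporter glycans before and after digestion with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Look for a resistant peak 203 Da below LDN-F. Keep your construct if that peak is absent and LDN-F dominates. If it is substantial, try schistosome FucTD or FucTE and measure again.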